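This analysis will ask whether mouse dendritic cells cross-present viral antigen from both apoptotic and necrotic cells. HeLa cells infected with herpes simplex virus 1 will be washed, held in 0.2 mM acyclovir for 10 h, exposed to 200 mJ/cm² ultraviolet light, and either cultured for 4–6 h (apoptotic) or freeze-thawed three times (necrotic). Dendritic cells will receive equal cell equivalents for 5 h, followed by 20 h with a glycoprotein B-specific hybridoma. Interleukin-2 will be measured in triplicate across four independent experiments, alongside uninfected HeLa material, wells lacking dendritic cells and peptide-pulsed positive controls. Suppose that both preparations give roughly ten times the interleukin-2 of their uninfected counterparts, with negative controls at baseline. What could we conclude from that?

The main alternative to consider is that surviving virus infects the dendritic cells, which then make glycoprotein B themselves and present it directly. Your controls would not reveal this, and freeze-thawing would release virus without reliably inactivating it. However, both preparations first receive acyclovir, which suppresses production of new virus, and then 200 mJ/cm² of ultraviolet light. That is a heavy dose for a large DNA virus, and should reduce infectivity by many orders of magnitude in an uncovered, thin layer. Damaged genomes would also be poor templates for glycoprotein B expression. Enough functional virus would have to survive to drive most of a tenfold response, which is unlikely. A plaque assay on the final material would document the inactivation.

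Could the HeLa material stimulate the hybridoma itself, or donate ready-made peptide-MHC complexes? HeLa cells are human and lack the mouse class I molecule that the hybridoma recognises, and the wells without dendritic cells are at baseline. Nonspecific activation of dendritic cells by infected material is also a poor explanation, because hybridomas depend on their cognate peptide and need little costimulation.

The labels deserve a little care, since an irradiated culture can contain some secondarily necrotic cells. After only 4–6 h these should be a minority, and they would have to be disproportionately potent to match a fully lysed preparation. Annexin V and propidium iodide staining would show the composition.

You could reasonably conclude that these mouse dendritic cells cross-present glycoprotein B from both apoptotic and freeze-thawed infected HeLa cells. Any protein acquired from inactivated virions in that material still counts as cross-presented. Similar responses at one dose would not establish equal efficiency, which needs a titration, or show that both preparations can prime naive T cells.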